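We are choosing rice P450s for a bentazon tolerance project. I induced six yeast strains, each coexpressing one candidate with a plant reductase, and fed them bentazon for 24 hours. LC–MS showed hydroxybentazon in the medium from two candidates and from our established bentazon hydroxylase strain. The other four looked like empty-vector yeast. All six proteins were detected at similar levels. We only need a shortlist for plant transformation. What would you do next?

Peaks like these arise when herbicide reaches the P450 inside the yeast, is oxidized using the cell's own NADPH, and passes into the medium as product. A blank can mislead when the format fails to reveal turnover of the substrate in question. That happens with nicosulfuron in intact yeast, probably through poor uptake, and it is why a control on a different herbicide gives false reassurance.

Your established hydroxylase produced hydroxybentazon under the same feeding conditions as the candidates. The format is therefore validated for your substrate, and you can read the screen in the ordinary way. There is no reason to prepare microsomes for this decision.

Check that the two candidates' product matches the reference strain's in retention time, accurate mass and fragmentation, and then take those two genes into transformation. Record the other four as showing no detectable bentazon oxidation in 24-hour cultures. Keep that statement specific to bentazon, and present the positive peaks as evidence of turnover, since culture supernatants do not provide specific activities.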